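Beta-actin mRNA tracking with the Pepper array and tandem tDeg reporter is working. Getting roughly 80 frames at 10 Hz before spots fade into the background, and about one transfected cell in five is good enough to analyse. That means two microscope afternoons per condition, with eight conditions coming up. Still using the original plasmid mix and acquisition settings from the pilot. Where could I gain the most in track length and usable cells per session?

I'd expect the biggest gains from less excitation light for track length and less reporter plasmid for usable cells. The two reinforce each other, since lower background lets you detect spots at lower power.

Check your existing movies first. If spots and cytoplasm dim together, and a neighbouring field is still bright, you're limited by bleaching. If spots vanish abruptly while others stay bright, they're leaving focus, so image the thin cell edge. Then sort the rejected cells. Diffuse haze suggests excess reporter, crowded spots suggest excess RNA, and sparse background with faint spots suggests too little reporter.

Spend one afternoon optimizing before starting the eight conditions. In a chambered coverglass, try the reporter at its current amount, a third and a tenth, holding the array plasmid constant and making up the total with empty vector. Compare 24 and 48 hours if you can, and include a well without the array to recognize aggregates and check that unbound reporter is nearly dark. If every dose is hazy, check the promoter, since CMV or even EFS can make reporter faster than cells degrade it. Move to a weaker one such as UbC or the still weaker miniCMV, comparing both in your cells.

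On the best well, try half and a quarter of your laser power, exposing for most of the 100 ms unless spots smear. Halving the light per frame can roughly double the time to bleaching, provided spots remain detectable. Trigger the laser only during exposure, and use HILO illumination if available, with a low-background medium such as FluoroBrite. For slow or anchored transcripts, 2 to 5 Hz stretches the same frames over more time, but keep 10 Hz for diffusion and fast transport. Allowing gaps of one or two frames in tracking also rescues broken tracks.

To get more cells per session, run a dim tile scan, mark candidates using fixed criteria and record them automatically, focusing in transmitted light. If yield stays poor, a stable reporter pool sorted for low expression is the best fallback, though it takes three to four weeks. Then lock the settings and include a shared control in every session.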